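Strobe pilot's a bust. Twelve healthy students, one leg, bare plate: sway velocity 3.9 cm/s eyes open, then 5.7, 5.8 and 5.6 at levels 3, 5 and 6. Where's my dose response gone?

You've probably landed on a plateau. The strobe raised sway by about 45%, so it works, but its levels aren't an ordered dose. Longer dark gaps block more vision while also slowing the flicker, and in healthy adults on a bare plate, sway tends to level off by about 50% occlusion. Twelve people also won't resolve small steps.

Check each level's timing with slow-motion phone video. With times in seconds, occlusion is dark / (clear + dark) and frequency is 1 / (clear + dark). Analyze the levels as categories.

Rerun a few with clear lenses, levels 1, 3 and 8, and eyes closed, using three 20-second trials each in shuffled order. Any gradation may lie below level 3. Even if eyes closed is much higher, longer gaps may not bridge the difference.

If your levels ran in ascending order, practice could have hidden the slope, as could discarding touchdown trials.

Should it stay flat, keep level 3 and grade difficulty with foam. For a purely visual dose, pilot flicker-free dimming.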